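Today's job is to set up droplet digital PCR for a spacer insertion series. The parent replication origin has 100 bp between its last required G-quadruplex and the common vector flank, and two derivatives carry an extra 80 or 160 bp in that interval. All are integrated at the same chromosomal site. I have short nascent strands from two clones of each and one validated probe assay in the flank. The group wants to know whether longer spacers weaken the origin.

Droplets will count molecules accurately, but only those containing my amplicon. Nascent strand coverage is peaked, and each insertion pushes the existing assay further from the motif. I could therefore count fewer copies from an equally active origin. A shift of under 200 bp might matter about twofold, though that estimate is too thinly supported to use as a correction.

I need assays at a common distance. Counting along the G-rich strand from the motif's 3′ end, I will put each midpoint at D = 330 bp, within about 20 bp. The offset into the flank is D − L, where L is the spacer length. Spacers of 100, 180 and 260 bp therefore need offsets of 230, 150 and 70 bp.

For each assay, I will divide nascent strand counts by counts from that line's genomic DNA, then normalise to a strong endogenous origin treated identically. Background goes about 5 kb away. Finally, I will run every assay on every clone and plot enrichment against distance. Overlapping profiles suggest equal strength, and consistent separation supports weakening. Shifted or broadened profiles rule out ranking from one assay.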